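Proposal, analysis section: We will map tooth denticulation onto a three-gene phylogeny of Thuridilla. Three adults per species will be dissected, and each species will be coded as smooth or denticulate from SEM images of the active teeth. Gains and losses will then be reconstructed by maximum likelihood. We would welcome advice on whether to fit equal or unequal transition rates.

Review: Both models inherit a coding in which one of many repeated parts represents the organism. Wherever such parts disagree, variation inside individuals can pass for differences between lineages. A species whose active teeth happened to be smooth would enter your tree as an evolutionary loss, possibly inflating the rate you hope to estimate.

In the related Elysia, a single radula can carry both edges, including a denticulate descending tooth behind a smooth active one. This is unexplained and thinly documented, so for Thuridilla it is only a suspicion.

Please check before choosing a model. Survey all accessible, fully formed teeth in both limbs by SEM, tilting on apparently smooth edges. Score each by position, leaving obscured or damaged edges unscored. Code a species as smooth only if neither limb shows denticles in any adult. Report mixed radulae as a finding, allow both states in the matrix, and don't diagnose those species by this character alone.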